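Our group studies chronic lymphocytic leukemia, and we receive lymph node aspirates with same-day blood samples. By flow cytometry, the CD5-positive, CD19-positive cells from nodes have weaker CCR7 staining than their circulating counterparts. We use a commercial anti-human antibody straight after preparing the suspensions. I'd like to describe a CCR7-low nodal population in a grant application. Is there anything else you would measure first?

Find out whether your antibody sees occupied receptor. Nodes are rich in chemokine, and bound CCL19 can make mouse CCR7 look scarce to clone 4B12 without any receptor loss. The evidence is mixed and may not extend to your clone.

Incubate blood cells on ice with buffer, CCL19 or CCL21, then stain cold. If ligand changes nothing, direct staining is adequate.

If it lowers the signal, strip before comparing:

1. Expose loaded cells to ice-cold 0.2 M acetic acid containing 0.5 M NaCl for 15–60 seconds. Pick the briefest exposure restoring staining while preserving viability, lineage markers and unloaded cells' CCR7.
2. Divide every fresh, chilled node and blood sample between this treatment and a mock wash.
3. Neutralize at once with plenty of cold buffered medium, wash twice, and stain alike, including viability dye and fluorescence-minus-one tubes.
4. Report both background-corrected medians. Roughly, the hidden fraction is 1 − mock/acid.

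Nodal staining that climbs to washed blood levels suggests occupancy, while falling blood staining suggests damage. Pursue any residual difference with intracellular staining and mRNA.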